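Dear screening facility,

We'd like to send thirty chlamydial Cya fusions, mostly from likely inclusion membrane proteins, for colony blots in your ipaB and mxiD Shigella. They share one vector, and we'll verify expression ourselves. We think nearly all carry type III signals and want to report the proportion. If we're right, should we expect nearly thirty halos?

Dear colleague,

Your estimate equates the number detected with the number present. When a method can confirm a property but cannot exclude it, its tally gives only a minimum. Halos behave this way, for reasons still unknown. Even if you're right, a third or so of your signals could be missing, and your proportion would be too low.

Please add liquid testing of every halo-negative fusion to the order. We would immunoblot pellets and supernatants from exponential cultures of both strains, concentrating the supernatants about 25-fold, and reprobe for cAMP receptor protein to exclude lysis and IpaD to confirm working secretion.

Expect some new positives, but don't count every band. With reference fusions alongside, we would require a clear share of the total to be exported, by ipaB only. A trace from a very abundant fusion won't qualify.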